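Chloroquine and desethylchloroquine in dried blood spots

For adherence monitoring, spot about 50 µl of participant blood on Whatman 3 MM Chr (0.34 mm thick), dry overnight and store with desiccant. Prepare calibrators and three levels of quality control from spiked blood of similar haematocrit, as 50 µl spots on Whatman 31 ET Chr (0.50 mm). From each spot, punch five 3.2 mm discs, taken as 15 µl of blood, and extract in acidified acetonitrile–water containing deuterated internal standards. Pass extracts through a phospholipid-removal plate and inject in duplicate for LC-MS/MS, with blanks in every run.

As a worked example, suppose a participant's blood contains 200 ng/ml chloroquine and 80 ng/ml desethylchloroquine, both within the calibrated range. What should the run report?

Let's follow what actually reaches the extraction tube. We punch a fixed area, so the amount of drug depends on how much blood the paper holds per unit area. Calling that 15 µl is harmless if samples and calibrators hold the same volume, because any error cancels. Here, though, participants are on 0.34 mm paper and calibrators are on 0.50 mm paper. The same 50 µl spreads further on the thinner sheet, leaving less in each disc.

How big is that effect? Five 3.2 mm discs cover about 40 mm², giving a total paper volume of about 13.7 µl for 3 MM and 20 µl for 31 ET. The participant discs could hardly hold 15 µl even if they were all pore space. If the two cellulose papers fill similarly, the blood ratio is roughly 0.34/0.50, or 0.68. Porosity could shift that estimate, but the thinner paper would need to hold nearly 50% more blood per unit thickness to cancel it, which is unlikely.

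Would our controls rescue us? The deuterated standards arrive with the solvent, so they correct for later losses and ion suppression, but cannot account for blood missing from the punch. Matching haematocrit deals with a different cause of spreading. The quality controls share the calibrators' paper, so they will pass, and the metabolite-to-parent ratio will look normal too.

We should therefore expect the run to report roughly 135 ng/ml chloroquine and 55 ng/ml desethylchloroquine, about a third below the true 200 and 80. That could make an adherent participant near a cutoff look non-adherent. We should prepare calibrators and controls on the same 3 MM paper as the samples, ideally from the same lot. For samples already run, we can spot identical spiked blood on both papers and validate a measured correction factor, rather than relying on thickness alone.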